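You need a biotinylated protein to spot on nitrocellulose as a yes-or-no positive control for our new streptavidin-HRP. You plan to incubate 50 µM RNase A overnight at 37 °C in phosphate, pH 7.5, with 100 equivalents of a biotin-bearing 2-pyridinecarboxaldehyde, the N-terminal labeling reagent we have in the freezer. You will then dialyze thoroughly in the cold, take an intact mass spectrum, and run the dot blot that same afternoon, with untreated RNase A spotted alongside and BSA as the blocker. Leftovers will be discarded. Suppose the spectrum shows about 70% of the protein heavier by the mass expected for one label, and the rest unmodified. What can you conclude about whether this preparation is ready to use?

The preparation only has to give a visible spot when working streptavidin-HRP is applied. The spectrum suggests that roughly 70% of the RNase A carries one label. Even 100 ng of this protein is about seven picomoles, so a small spot would hold around five picomoles of biotin, which should be ample. Unequal ionization could shift that estimate somewhat without changing the answer, and the unmodified protein will not compete for streptavidin.

The chemistry fits the mass. This aldehyde condenses with the N-terminal amine and cyclizes onto the neighboring backbone amide, and RNase A has a free terminus with no proline in the second position to prevent that. A lysine imine would have the same mass, but should largely hydrolyze during thorough dialysis. In any case, the precise attachment site hardly matters for this purpose.

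The cyclic adduct can slowly reverse once excess reagent is removed, which would matter for a stored standard or a long, warm incubation. Here the dialysis is cold, the mass is measured afterward, the blot follows that afternoon, and nothing is kept. I expect little loss over those few hours.

Free biotin reagent could compete for the conjugate, but dialysis and membrane washing should remove it. RNase A is small, so some may wash off the nitrocellulose, and some biotin may be hidden against the surface, but the amount available leaves a wide margin. BSA avoids the endogenous biotin associated with milk. Nonspecific sticking of conjugate to this basic protein would show up in the untreated spot, which is already included.

I conclude that the preparation is ready, and I would run the dot blot that afternoon as planned, without further labeling or purification. I am very confident that it is adequate for a yes-or-no control. A clear labeled spot beside a blank or much fainter untreated spot will show that the new conjugate binds biotin and has active peroxidase.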